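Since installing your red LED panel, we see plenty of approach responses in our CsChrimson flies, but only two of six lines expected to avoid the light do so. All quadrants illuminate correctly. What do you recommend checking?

I'd check the baseline first. Flies can be attracted to red light itself, which would make neutral lines seem to approach and mildly aversive lines score zero. To see whether yours are, interleave empty-driver controls crossed to the same CsChrimson stock and fed retinal identically. For split-GAL4 lines use empty split-GAL4, which can be attracted even when empty conventional GAL4 is not. Judge every line by its difference from that control, including your apparent approach lines. Lower intensity or dim, uniform background illumination can reduce the visual cue.

Next check intensity, because lines differ in how much light they need, and your approach lines may simply have lower thresholds. Since two avoidance lines work, the panel is clearly activating CsChrimson. Measure irradiance at fly level through the usual diffuser and arena floor, and compare it with the conditions under which avoidance was originally seen, along with wavelength and pulse pattern. Then test roughly a quarter, half, one and two times your present intensity, using fresh flies and empty-driver controls for each and a working avoidance line as a positive control. Going lower matters because strong drive can change or suppress a response. Check floor temperature at the top setting.

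If the four lines still don't differ from controls, look at the flies. Weak drivers are less forgiving of marginal retinal feeding, so give adults fresh food with 0.4 mM all-trans retinal for three to five days in darkness. Confirm that you are collecting the right genotype, and check expression in a few brains using the effector's fluorescent tag.

Your existing videos are worth a look before any new runs. Flies that stop or slow down when stimulated can accumulate in lit quadrants and score as neutral or attracted, so examine walking speed and turning at the boundaries.

If expression is good and no intensity works, repeat the original protocol with the same effector insertion, sex and hunger state. Where the expectation comes from learning experiments, bear in mind that neurons can reinforce an aversive memory without driving immediate avoidance.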